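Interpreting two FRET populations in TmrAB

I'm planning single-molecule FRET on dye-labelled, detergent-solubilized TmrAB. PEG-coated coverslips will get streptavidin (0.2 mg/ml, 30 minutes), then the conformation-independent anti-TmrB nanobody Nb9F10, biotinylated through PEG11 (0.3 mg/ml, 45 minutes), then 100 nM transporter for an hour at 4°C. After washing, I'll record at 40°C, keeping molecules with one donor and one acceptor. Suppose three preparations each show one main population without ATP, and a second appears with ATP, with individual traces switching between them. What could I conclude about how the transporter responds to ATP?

The transporter is held by a nanobody, and a binder that preferred one conformation could skew the populations. Nb9F10, however, is conformation-independent, so it should not appreciably favour either state, and the flexible PEG11 linker leaves room for movement. The same anchor is present with and without ATP, and the switching traces show that tethered molecules remain mobile.

You could therefore conclude that ATP drives TmrAB reversibly from its resting conformation into a second one, changing the distance between the labelled sites. Switching within single traces shows that the same molecules visit both states. This fits alternation between inward-facing and ATP-bound, outward-facing forms, and the peak areas estimate their relative occupancy in detergent at 40°C.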